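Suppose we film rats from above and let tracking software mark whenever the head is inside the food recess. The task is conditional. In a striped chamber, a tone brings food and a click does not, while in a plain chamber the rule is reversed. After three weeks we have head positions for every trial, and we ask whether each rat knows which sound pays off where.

Your software offers dwell time, but that misses some learners. Given identical training, one rat waits, another darts in repeatedly, and a third simply arrives promptly. Next week, their styles may differ.

So report dwell time, entries and latency together. Then reverse latency, z-score all three within each rat across every trial, and fit that rat's own principal component analysis without trial labels. Orient the first component toward approach and compare rewarded with unrewarded trials. Evidence for this composite is still narrow, so always plot it against the animal's raw behavior.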